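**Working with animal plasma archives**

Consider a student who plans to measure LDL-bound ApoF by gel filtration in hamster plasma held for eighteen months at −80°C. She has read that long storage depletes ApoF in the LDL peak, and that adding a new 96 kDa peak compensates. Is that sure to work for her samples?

Her plasma comes from hamsters, whereas the shift is known from one laboratory's human samples. Even there, summing is not proven to recover pre-storage values. She should fractionate one of her oldest samples beside fresh hamster plasma, matching anticoagulant and avoiding high triglycerides. A 96 kDa ApoF peak unique to the stored sample supports reporting LDL plus 96 kDa ApoF as an estimate, because LDL alone would likely read low. Without that peak, a clearly measurable LDL peak probably suffices. She should run this pair before thawing the rest.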